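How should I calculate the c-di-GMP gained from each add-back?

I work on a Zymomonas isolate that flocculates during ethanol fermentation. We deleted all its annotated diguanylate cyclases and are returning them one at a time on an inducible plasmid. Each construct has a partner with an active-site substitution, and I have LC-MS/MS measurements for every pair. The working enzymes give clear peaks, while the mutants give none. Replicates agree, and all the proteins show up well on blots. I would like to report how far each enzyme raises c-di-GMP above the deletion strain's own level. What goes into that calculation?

Best answer: You need a measurement you don't have yet, the deletion strain carrying empty vector. Expressing a dead cyclase can push c-di-GMP below detection even when the deletion strain otherwise holds nearly wild-type amounts. The mechanism is unsettled. Cyclases work as dimers, so dead protein might obstruct a remaining enzyme, or it might stimulate degradation. Good blots and tight replicates exclude neither.

1. Grow wild type with empty vector alongside the deletion strain with empty vector, active enzyme or inactive enzyme. Match inducer, antibiotics and growth phase, and score flocculation in the same set.

2. Use the empty-vector deletion strain as the baseline. Active minus empty vector is the rise you want. Inactive minus empty vector is the dead protein's own effect. Active minus inactive tests dependence on catalysis, but can exaggerate the rise.

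3. Record missing peaks as upper bounds. If only the mutant is undetectable, its fold reduction is at least the baseline divided by the detection limit. If empty vector is undetectable too, report no detectable accumulation under those conditions and give the limit.

4. If a pool remains, inspect cyclase pseudogenes for a complete catalytic domain beyond the premature stop or frameshift, and for nearby alternative start codons. Restart or readthrough may produce working enzyme.

5. Express each candidate through to its intact ortholog's stop codon, tagging both ends to reveal fragments. Compare c-di-GMP against empty vector and a version lacking the catalytic domain.

6. Overexpression shows only capability, so delete positive candidates from your deletion strain and compare each with its immediate parent.

7. Confirm with an independent assay, such as a riboswitch reporter, across several times and conditions.

The evidence for these effects is narrow and labs' results are mixed, so let the empty-vector culture decide for your isolate. Until then, report that the enzymes produce c-di-GMP and that the baseline is undetermined.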